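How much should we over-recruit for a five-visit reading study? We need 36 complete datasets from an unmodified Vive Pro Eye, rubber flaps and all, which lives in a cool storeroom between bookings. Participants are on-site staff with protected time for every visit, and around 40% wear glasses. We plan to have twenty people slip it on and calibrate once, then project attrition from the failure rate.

Best answer: Missed appointments normally dominate this calculation, but protected time on site should keep them rare.

Your projection treats a single attempt as a lasting fact about a person, although the apparatus is physically rearranged each time it's worn. When a displaced part or passing condensation can block a sensor's light, first-try failures mix temporary obstructions with true incompatibility.

Your pilot would count badly seated glasses and cold lenses as untrackable readers. You would probably over-recruit, and then lose wearers unnecessarily as the same gamble recurred at all five visits.

Settle the fitting before estimating anything. Frames can turn the Vive's lower flaps up over its infrared illuminators, and legible text is no proof that they haven't. Bring the headset out early and let it warm until its lenses and the glasses stay clear in use. Fold the flaps away from the lenses every time it goes on, and count a failure only after removal, inspection and a retry, followed by the person's own contacts if available. Wearers generally calibrate with this care, but how many failures it prevents is unknown, so take your margin from a pilot run this way. Include losses at validation, because glasses still reduce accuracy and precision, which matters for reading.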